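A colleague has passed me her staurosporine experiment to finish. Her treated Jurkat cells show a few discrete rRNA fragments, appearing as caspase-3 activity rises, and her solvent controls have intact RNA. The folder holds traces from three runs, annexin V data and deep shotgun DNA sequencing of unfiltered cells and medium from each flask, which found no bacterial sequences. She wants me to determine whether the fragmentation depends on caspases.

Tidy bands in unscreened, drug-treated cultures would send me to a Mycoplasma test, since infection can sharpen an otherwise diffuse pattern. Here, sequencing of the same flasks would have revealed an infection, so I'll proceed with apoptosis as my working explanation. I'll compare staurosporine with and without a pan-caspase inhibitor, alongside solvent and inhibitor-only controls. After confirming that caspase activity is blocked, I'll measure fragment area relative to 28S plus 18S. Losing the fragments would support caspase dependence, though it wouldn't identify the nuclease.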